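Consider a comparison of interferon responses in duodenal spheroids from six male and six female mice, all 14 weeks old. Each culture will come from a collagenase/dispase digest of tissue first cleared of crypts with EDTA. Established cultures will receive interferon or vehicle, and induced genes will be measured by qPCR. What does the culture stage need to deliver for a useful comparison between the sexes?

A mouse contributes a response only if its digest yields spheroids. With n mice per sex and an establishment probability p, the expected group size is n × p. Extra wells from a successful culture add no independent animals.

For direct embedding in Matrigel domes, p is reportedly near 1/3. Six mice then become about two. Assuming independent failures, the chance that a given sex provides no culture at all is (2/3)^6, or roughly 9%. Restoring an expected six cultures would take eighteen mice per sex.

It is better to raise p, and sandwich seeding makes establishment reliable for this tissue and age. Spread the washed cells, suspended in liquid ENR medium (EGF, Noggin, R-spondin), onto Matrigel that has finished setting. Incubate for 1 h at 37°C in 5% CO2. Remove the medium and unattached material, and only afterwards apply a second gel layer. Let it set and add ENR with 10 µM Y-27632.

An hour and some gel cost far less than twenty-four additional mice, so we keep six per sex and seed every digest this way.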